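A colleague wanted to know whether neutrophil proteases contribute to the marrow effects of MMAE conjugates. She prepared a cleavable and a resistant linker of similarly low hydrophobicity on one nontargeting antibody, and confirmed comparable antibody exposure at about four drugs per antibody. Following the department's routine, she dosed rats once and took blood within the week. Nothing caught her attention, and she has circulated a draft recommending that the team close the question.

The routine single-dose screen ends too soon to rule out a role for cleavage. What it detects appears to be largely acute injury related to hydrophobicity, and she deliberately made that property equal. Protease-related damage seems to be cumulative, so an uneventful first week is compatible with either answer.

Her reagents are suitable, and she should extend the dosing before trying a higher dose. Groups of five or six rats should receive vehicle or one of the conjugates at 10 mg/kg intravenously on days 1, 8, 15 and 22. She should obtain neutrophil and reticulocyte counts ahead of the second and fourth doses and on day 29, then score myeloid and erythroid cellularity in sternum and femur. The conclusion should rest on the contrast between conjugates from day 22 onward.

If the cleavable group falls behind only late, and the sections agree, cleavage is implicated. The distinction between early and delayed mechanisms is still provisional, which makes her day 8 sample a useful check. For now, her draft should say that the question remains open.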